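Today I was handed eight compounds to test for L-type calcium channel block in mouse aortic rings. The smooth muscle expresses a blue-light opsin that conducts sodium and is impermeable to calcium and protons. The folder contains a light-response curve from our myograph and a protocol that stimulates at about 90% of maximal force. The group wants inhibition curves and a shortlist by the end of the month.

These tension traces arise because the opsin depolarizes the muscle, voltage-gated channels open, and the incoming calcium drives contraction. A blocker lowers force to the extent that the calcium has to come through its target.

That makes me think about when strong light spoils such an assay. With ChR2(H134R), bright illumination apparently admits calcium through the opsin itself, so rings contract almost fully despite L-type block. Its proton conductance also alkalinizes the cells. With that opsin, I would need light-response curves with and without nifedipine, and I would stay where nifedipine abolished the response.

Our opsin passes neither calcium nor protons, though. Opening more of it cannot produce either artifact, so I have no reason to impose that ceiling or give up signal. I will use the protocol's near-maximal setting.

First I will check irradiance at the tissue position, to be sure the setting still matches the curve in the folder. I will mount and equilibrate fresh rings, confirm their viability with KCl, and illuminate until tension plateaus. Once the baseline response is repeatable, I will add each compound in increasing concentrations, allowing it to equilibrate before giving the same light stimulus. Vehicle rings will run in parallel to track drift, and 1 µM nifedipine will be the ordinary positive control.

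For each concentration, I will express tension as a fraction of that ring's pre-drug response, then calculate inhibition as 1 − T(compound)/T(vehicle) using those normalized values. I will fit inhibition against concentration and rank the compounds by IC50 and maximal effect.

Two routine checks remain. I don't know whether these compounds survive blue light, so I will compare illuminated and dark aliquots. A fall in force can also come from action on other targets, so the shortlist will go for calcium current recordings before we call anything a channel blocker. I can book the myograph for tomorrow.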